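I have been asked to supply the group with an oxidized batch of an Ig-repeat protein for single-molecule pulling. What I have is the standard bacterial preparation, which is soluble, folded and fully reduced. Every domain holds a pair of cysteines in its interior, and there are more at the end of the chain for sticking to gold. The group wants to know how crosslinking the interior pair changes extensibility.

I need two things from this batch: closed bonds inside and free thiols outside. The inside is harder. Rate constants for free thiols would suggest that peroxide is enough, but the fold probably shuts it out, and waiting several days gains little.

So copper goes in. Once the protein is clear of chelators and reducing agents, I will leave it overnight in 1 mM CuCl₂ plus 0.3% H₂O₂, splitting it between the cold room and the bench.

Burial then works in my favor, because 30–60 minutes on ice with 20 mM TCEP reduces the outside cysteines while leaving well-hidden bonds alone. I will finish on a sizing column in 10 mM HEPES, pH 7.2, with 150 mM NaCl and 1 mM EDTA.

With precedent from just a few titin proteins, I should verify the product. I will look for damage by intact mass and aggregation, then compare the share of shortened unfolding steps with that in untreated material. That count requires pulls that also open reduced domains, and it must omit any delayed steps from disulfide rearrangement.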